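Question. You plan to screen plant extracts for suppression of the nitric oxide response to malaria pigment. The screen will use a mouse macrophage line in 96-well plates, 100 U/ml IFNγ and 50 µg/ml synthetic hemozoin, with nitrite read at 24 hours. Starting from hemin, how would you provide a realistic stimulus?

Model answer. A manufactured particle is replacing a natural one, weight for weight. Preparation sets particle size, and equal weights of coarse and fine material can act differently, probably because they expose different areas.

Here, hurried, unstirred precipitation favors clumped nanocrystals. These roughly triple the nitric oxide obtained with IFNγ alone, whereas parasite-sized synthetic crystals double it, so the extracts would face twice the increment.

Crystal size must therefore be controlled. Stir 500 mg hemin in 100 ml degassed 0.1 M NaOH for 30 minutes, then stir in propionic acid dropwise over 20 minutes to pH 4. Hold unstirred at 70°C for 18 hours, wash and dry. Accept only batches showing uniform 0.8–1.0 µm crystals by scanning electron microscopy. Natural pigment can be more stimulatory than acid-precipitated material, so compare the two at equal heme doses before calling the stimulus realistic.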